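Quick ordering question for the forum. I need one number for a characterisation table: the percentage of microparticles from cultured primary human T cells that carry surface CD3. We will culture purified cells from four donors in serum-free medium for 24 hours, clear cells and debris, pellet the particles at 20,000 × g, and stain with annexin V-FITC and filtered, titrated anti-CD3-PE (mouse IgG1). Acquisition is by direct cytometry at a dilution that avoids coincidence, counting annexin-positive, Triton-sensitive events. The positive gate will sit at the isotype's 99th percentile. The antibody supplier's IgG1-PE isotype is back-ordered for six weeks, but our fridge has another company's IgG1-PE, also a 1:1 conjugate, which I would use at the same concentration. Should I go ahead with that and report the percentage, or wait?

With purified T cells in serum-free medium, I have little reason to worry about serum vesicles or monocyte Fc receptors. The calcium needed for annexin can precipitate phosphate, and PE conjugates can aggregate, but neither product should readily dissolve in Triton, so the counting rule largely excludes them. Dilution deals with coincidence, and FITC spillover into PE should be the same in both tubes.

That leaves the isotype, which is meant to show background but is also a protein with its own tendency to stick to membranes. Matching subclass, concentration and PE ratio does not match its variable regions, storage additives or age. Antibody stuck to a real particle gives an annexin-positive, Triton-sensitive event, so those safeguards would not remove a difference in stickiness.

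Would a modest difference matter? On whole T cells it hardly would, because CD3 sits far above background. A microparticle has room for far fewer copies, so I expect a dim distribution overlapping the negatives. A small shift in the isotype's 99th percentile could then move many events across the gate, and that percentage is the entire result. I cannot tell whether this vial would bias it, or in which direction.

Would waiting help? The supplier's isotype might share the formulation, but it is still a different antibody, with no guarantee of matching the anti-CD3 background. I would learn more by putting the anti-CD3 itself on particles that lack the antigen.

I am fairly confident that six weeks would buy little, so I would go ahead now, with one change. I would prepare particles from a CD3-negative line, ideally CD3-deficient Jurkat cells, in the same medium, stain them identically at a matched particle concentration, and report the percentage above their 99th percentile instead of the isotype's.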